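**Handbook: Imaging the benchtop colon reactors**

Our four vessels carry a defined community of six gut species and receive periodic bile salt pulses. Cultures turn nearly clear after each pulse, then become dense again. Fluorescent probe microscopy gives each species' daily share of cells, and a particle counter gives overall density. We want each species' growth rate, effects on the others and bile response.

1. Divide densities by their mean and take the variance, because values approaching or exceeding 1 signal trouble for log-ratio Lotka-Volterra fits.
2. At such values, leave share-based growth rates uninterpreted, since they can disagree completely with abundance-based ones. Although density multiplies only interactions, those usually hold reasonably well, and pulse effects hold best.
3. Verify this locally, because support is limited to mice. Ridge-fit both log-ratios and log abundances (share × scaled density), subtract the reference species' coefficients from the latter, and correlate growth, interactions and pulse effects separately.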